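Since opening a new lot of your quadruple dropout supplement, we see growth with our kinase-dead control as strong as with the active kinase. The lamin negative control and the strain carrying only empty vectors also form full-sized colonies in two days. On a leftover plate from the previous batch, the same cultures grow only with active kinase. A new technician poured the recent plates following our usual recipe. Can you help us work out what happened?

My best bet is that the new plates contain histidine and adenine. Full-sized colonies with empty vectors mean selection has failed, and your old plate shows the cultures are fine.

- The supplement is the likeliest culprit. Check that the label says minus Ade, His, Leu and Trp, since double dropout is easily confused with it. If the label is right, the lot may be faulty and need replacing.
- Another ingredient may have been swapped. Ask the technician to show you the actual bottles, looking for YPD agar, complete supplement or routinely added adenine and histidine. The nitrogen base should be without amino acids.
- If you use 3-AT, it may have been omitted or added too hot, although that alone wouldn't defeat adenine selection. Add it at about 55 °C.

To separate these, pour two small batches differing only in supplement, using the new lot and an old or borrowed one. Streak active kinase, kinase-dead, empty vector and untransformed cells on both and on a suspect plate.

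If negatives grow on the new lot but not the old, replace it and tell the supplier. If both fresh batches select properly, it was the preparation. Growth of untransformed cells means leucine and tryptophan are present too, suggesting complete or rich medium.

Repeat anything scored on the suspect plates, and test future batches with controls before use.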